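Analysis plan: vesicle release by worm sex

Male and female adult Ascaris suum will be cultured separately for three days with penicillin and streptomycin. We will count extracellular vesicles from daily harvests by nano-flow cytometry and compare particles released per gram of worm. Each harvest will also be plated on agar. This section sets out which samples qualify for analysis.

Eligibility will require a dedicated mycoplasma test on every harvest, since plating misses these bacteria and they share fractions with vesicles. Their effect on counts has not been quantified, so we will attempt no numerical correction.

We will amend washing and culture to use ciprofloxacin alongside penicillin, streptomycin and amphotericin B. Ascaris cultures need ciprofloxacin to exclude mycoplasma, although reports mention this only incidentally.

Positive harvests will be withheld and confirmed by PCR, and replacement cultures of fresh worms will be tested again. Only harvests passing both plating and the mycoplasma test will enter the comparison.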